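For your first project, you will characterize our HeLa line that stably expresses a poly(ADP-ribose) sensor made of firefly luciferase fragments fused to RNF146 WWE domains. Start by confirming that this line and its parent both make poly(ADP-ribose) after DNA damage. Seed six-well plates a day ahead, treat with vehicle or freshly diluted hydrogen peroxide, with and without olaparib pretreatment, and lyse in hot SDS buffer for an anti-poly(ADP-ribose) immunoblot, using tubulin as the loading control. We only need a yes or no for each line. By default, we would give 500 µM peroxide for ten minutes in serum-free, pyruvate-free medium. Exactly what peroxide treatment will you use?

I need a treatment that leaves plenty of polymer on proteins at the moment of lysis, because the blot registers the balance between synthesis and removal at that instant. A blank lane could therefore mean that a line cannot make poly(ADP-ribose), but also that the peroxide never delivered enough damage or that the polymer had already gone.

Too little damage seems unlikely. The peroxide is freshly diluted, and the medium lacks pyruvate and serum, the obvious scavengers. Cellular catalase will consume some, but 500 µM in about 2 mL is a micromole per well, and strand breaks begin forming well before a monolayer can clear that much. As for timing, PARP1 responds within seconds to minutes, and PARG removes the polymer over minutes as synthesis subsides. Ten minutes of continuous exposure should fall within the period of strong accumulation, and I don't need the exact peak for a yes or no. It is also too early for appreciable cell loss or apoptotic PARP1 cleavage.

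Could I lose or create signal during harvest? PARG can degrade polymer in a gentle lysate, and sheared DNA can activate PARP1 there, but hot SDS inactivates both enzymes. Antibody cross-reactivity could give bands, although it would hardly give a high-molecular-weight smear that rises with peroxide and disappears with olaparib. Tubulin will expose an underloaded lane.

The sensor itself might shield polymer from PARG through its WWE domains, raising basal or induced signal. That would matter if I were comparing amounts between lines, but each line is judged against its own vehicle and inhibitor lanes. Nor can the sensor mask the epitope, since its noncovalent binding will not survive denaturation.

I see little risk of a misleading answer, and no reason for a dose series or time course. I will use 500 µM freshly diluted hydrogen peroxide for ten minutes at 37°C in serum-free, pyruvate-free medium, keeping olaparib present in the pretreated wells.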